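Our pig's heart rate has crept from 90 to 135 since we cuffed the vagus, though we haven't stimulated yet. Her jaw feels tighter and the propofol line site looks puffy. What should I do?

Her propofol is probably leaking under the skin and she is waking up. Stop surgery, call the vet, and restore anesthesia now with isoflurane (about 2%) or propofol through another working IV, in 0.5 to 1 mg/kg increments to effect. Support ventilation, and don't bolus the puffy line or give a paralytic.

Check end-tidal CO2 and temperature as you do this. Rapidly rising CO2, rigidity or fever suggests malignant hyperthermia. In that case, avoid isoflurane, hyperventilate with oxygen, cool her and give dantrolene, 2.5 mg/kg IV.

Replace any analgesia that shared the failed line, then aspirate and remove that catheter. Resume once her jaw is slack and she doesn't respond to a pinch. If she stays tachycardic, check oxygenation, blood pressure, bleeding and cuff traction.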